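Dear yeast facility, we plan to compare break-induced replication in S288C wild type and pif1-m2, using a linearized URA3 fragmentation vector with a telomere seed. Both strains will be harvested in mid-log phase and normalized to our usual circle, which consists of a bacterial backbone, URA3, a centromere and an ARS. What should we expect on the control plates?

Expect colonies from both strains. We do ask whether a mutation could affect the reference itself, because a shrinking denominator disguises a loss. In pif1-m2, a circle retaining a telomere seed can give no transformants although it needs no repair, probably because Pif1 acts on those repeats.

That explanation requires telomeric DNA in the control. Your seed is only in the linear vector, and ordinary centromeric plasmids do transform this mutant.

Go ahead with 100 ng of each DNA in separate portions of each preparation. Correct for the fraction plated and divide linear by circular counts, keeping your usual seed-free circle for both strains as planned.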